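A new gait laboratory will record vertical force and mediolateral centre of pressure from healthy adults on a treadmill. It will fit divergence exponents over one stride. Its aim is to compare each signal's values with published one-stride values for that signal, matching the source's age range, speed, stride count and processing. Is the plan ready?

Model answer. Two unlike signals share a setting, which can distort a contrast, much as a standard calcium buffer exaggerates the binding gap between a natural polysaccharide and its modified form. That distortion requires candidates with different needs to be judged against each other. Vertical divergence bends at about 0.5–0.75 stride and mediolateral at 1.5–2, so a one-stride fit would mislead if used to rank their initial rates.

Here, however, each signal is compared only with its own published counterpart. Reproducing the published definition is exactly what that requires, and the plan is ready. Fit from zero to one stride, state the window, and report each result beside its reference value.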